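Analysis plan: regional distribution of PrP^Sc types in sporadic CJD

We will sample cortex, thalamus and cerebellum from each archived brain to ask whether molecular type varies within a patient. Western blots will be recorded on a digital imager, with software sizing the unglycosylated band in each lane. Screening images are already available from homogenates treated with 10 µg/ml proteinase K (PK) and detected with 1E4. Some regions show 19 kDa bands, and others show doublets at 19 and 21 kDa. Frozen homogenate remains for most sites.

The screening images will contribute no type assignments. After such light digestion, 1E4 can display a 19 kDa band from type 1 PrP^Sc or from mostly PK-sensitive abnormal PrP. Software would size that band accurately and still place type 2 in regions that have none. Our outcome will instead be the band that withstands more than 25 µg/ml.

Equal aliquots from each site will receive 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C. Known type 1, known type 2 and non-CJD tissue will undergo identical treatment. Duplicate membranes will be probed with 1E4 and 3F4.

A dose will qualify for scoring only when the type 1 control measures 21 kDa, the type 2 control measures 19 kDa and the non-CJD control has no signal. We expect this at 50 µg/ml and above.

A region will be coded type 2 if its 19 kDa band remains at qualifying doses and is also detected by 3F4. If 21 kDa replaces it, the code will be type 1. Possible mixtures will be recorded only where both bands remain.

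Regions that lose signal near 25 µg/ml and are negative with 3F4 will receive neither type. They will be examined for PK-sensitive PrP^Sc by immunohistochemistry and by phosphotungstate enrichment with and without PK, alongside non-CJD tissue, and the donor's PRNP will be sequenced. A five-step 1E4 ladder will prompt review for variably protease-sensitive prionopathy.

Sites with no remaining homogenate will be listed as undetermined, with band size, antibody and digestion conditions. They will not count toward regional disagreement.

The downward shift has been described in very few brains from a single laboratory, so we assume no frequency for it. Because enzyme activity, buffer and tissue load may move the thresholds, controls will define the qualifying doses in every batch.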